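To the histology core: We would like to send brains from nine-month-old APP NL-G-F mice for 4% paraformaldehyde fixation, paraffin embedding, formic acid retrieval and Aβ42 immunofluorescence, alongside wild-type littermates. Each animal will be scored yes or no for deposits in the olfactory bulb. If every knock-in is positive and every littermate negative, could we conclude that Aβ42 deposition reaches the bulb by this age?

Your request puts a delicate structure through an aggressive treatment before anyone sees it. Loosely held material may then shift or vanish, which matters whenever the answer rests on outlines or on the affected component.

In knock-in mice, this preparation can blur plaques and leave Aβ38 smeared or undetectable, probably through inadequate fixation. That may well happen in your sections, and for a study of shape we would suggest Bouin's or Davidson's fluid. But Aβ42 staining changes little with fixative, and a deposit with a fuzzy rim still earns a yes.

The result you describe would therefore support your conclusion. We will use paraformaldehyde as requested, give dewaxed sections four minutes in 98% formic acid, and image both genotypes at the same settings.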